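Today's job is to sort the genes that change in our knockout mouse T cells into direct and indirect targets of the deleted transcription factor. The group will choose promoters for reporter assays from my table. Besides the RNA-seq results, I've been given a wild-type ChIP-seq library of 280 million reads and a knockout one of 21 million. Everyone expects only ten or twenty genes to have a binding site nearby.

Any peak I miss turns a direct target into an "indirect" one, so the thirteenfold depth gap matters. MACS2 will scale the libraries, but that doesn't behave like sequencing less, and I could end up with half the sites I'd find near control depth.

I need several shallower versions of the ChIP, then. Running `samtools view -b -s 31.1` with seeds 31 to 35, duplicates still in, gives five of 28 million reads. Each gets called against the knockout at q = 0.05. So does the original, since I can't assume that behavior seen for one factor applies to ours. If it finds fewer peaks, I won't classify genes from it.

Before calling anything unbound, I also need a completeness test. I'll rerun the five with `-p 0.001 --scale-to large --nomodel --extsize L`, using the cross-correlation fragment length, and keep whatever consistently clears an irreproducible discovery rate of 0.01 across the ten pairings. Disagreement with the default subset lists means trying other depths.

Only then will I join peaks to expression changes. Weak sites spotted by eye get their own column, and reporter candidates get ChIP-qPCR first.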